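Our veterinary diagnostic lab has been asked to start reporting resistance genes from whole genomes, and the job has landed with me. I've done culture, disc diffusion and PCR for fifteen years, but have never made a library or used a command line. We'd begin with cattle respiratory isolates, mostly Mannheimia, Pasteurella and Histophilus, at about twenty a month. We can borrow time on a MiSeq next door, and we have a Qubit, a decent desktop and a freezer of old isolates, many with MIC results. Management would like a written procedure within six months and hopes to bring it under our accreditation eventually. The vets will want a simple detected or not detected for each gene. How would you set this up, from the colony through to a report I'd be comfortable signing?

I'd use one fixed workflow, validated against your freezer collection, and make the first libraries alongside your neighbours.

- Extract a pure, identified subculture with DNeasy, quantify by Qubit, and use Illumina DNA Prep. Run monthly at 2 × 250, aiming for 50x or more, with a blank and control strain.
- In Galaxy, which needs no command line, run fastp, Shovill, QUAST and AMRFinderPlus. Check species and contamination, and record versions.
- Confirm the database covers erm(42), msr(E), mph(E), tet(H), floR and blaROB. Resistance mutations need separate analysis.
- Validate on about 60 isolates spanning species and MICs, including repeats, resolving discrepancies by PCR and repeat MIC.

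Agree acceptance criteria with your quality manager first. Report detected, not detected or inconclusive, state that not detected doesn't mean susceptible, and keep phenotypic testing alongside.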